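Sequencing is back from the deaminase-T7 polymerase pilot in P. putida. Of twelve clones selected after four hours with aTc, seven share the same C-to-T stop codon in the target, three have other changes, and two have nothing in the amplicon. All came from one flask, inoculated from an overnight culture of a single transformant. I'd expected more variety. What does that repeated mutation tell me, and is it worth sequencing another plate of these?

It's most likely a jackpot: you sampled one early mutant's descendants. An E. coli Tet cassette can be almost fully on without aTc in P. putida, so mutagenesis may have started at transformation. This varies between designs and labs, so check yours. A hotspot is also possible, especially as selection favours the few stops that C-to-T changes can create. I wouldn't sequence more from that flask yet.

1. Grow six to eight cultures from separate fresh transformants, and plate each on selective and nonselective agar before induction and after four hours with and without aTc.
2. Sequence two or three clones per culture. Different dominant mutations indicate jackpots, while the same stop recurring suggests a hotspot or a mutation already in your stock.
3. If mutants are common before induction, shorten the preculture and test GFP in the same cassette and backbone. Equal brightness with and without aTc means timed mutagenesis needs a different or retuned regulator.

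The two unchanged clones probably carry mutations outside the amplicon, so check the promoter first.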